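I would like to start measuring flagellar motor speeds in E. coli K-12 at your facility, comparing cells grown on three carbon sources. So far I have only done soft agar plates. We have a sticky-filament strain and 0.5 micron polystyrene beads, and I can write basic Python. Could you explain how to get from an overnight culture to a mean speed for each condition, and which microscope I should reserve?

Use a bead assay, and reserve a microscope with phase contrast or bright field, a 60x to 100x objective and a camera reaching 1,000 frames per second.

- Dilute overnight cultures 1:100 into minimal medium with each carbon source and grow at 30°C to OD600 0.5.
- Shear filaments with about 50 passes through a 26-gauge needle, then wash into 10 mM potassium phosphate, 0.1 mM EDTA, pH 7, plus that carbon source.
- Settle cells in a polylysine-coated chamber for ten minutes, add beads for five, and rinse.
- Record 20 to 30 rotating beads for 20 seconds each at one temperature, refreshing buffer to maintain oxygen.
- Track centroids in Python and take the spectral peak of x + iy as speed.

Average per culture, then across three independent cultures per condition.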